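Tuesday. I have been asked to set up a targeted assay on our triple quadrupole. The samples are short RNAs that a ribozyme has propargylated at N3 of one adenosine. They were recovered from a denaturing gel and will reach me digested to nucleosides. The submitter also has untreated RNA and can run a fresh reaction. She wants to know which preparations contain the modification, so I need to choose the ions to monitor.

My first thought is protonated adenosine plus propargyl, m/z 306.12. But this assay records only what I request, and that channel could be empty in a perfectly good sample. With N3 alkylated, water attacks C2 and opens the ring, adding 18.01 Da. I can't stop there either, because the formamide sheds its formyl group during gel purification. What survives is an aminoimidazole, 28.03 Da above adenosine.

So my main positive-mode precursor is 296.13. I'll also monitor 324.13 for the formamide and 306.12 for the intact adduct, choosing fragments from product-ion scans. If 306.12 persists, I'll compare its retention with N1, N6 and 2′-O standards.

UV won't rescue me, since the product seems to absorb poorly at 260 nm and may hide under guanosine.

I'll request undigested portions too. Against untreated RNA, fresh crude should read +38 and purified material +28. A biotin azide click and gel shift will check the alkyne. The conversion rate isn't established, so all three channels stay in, whatever the workup.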